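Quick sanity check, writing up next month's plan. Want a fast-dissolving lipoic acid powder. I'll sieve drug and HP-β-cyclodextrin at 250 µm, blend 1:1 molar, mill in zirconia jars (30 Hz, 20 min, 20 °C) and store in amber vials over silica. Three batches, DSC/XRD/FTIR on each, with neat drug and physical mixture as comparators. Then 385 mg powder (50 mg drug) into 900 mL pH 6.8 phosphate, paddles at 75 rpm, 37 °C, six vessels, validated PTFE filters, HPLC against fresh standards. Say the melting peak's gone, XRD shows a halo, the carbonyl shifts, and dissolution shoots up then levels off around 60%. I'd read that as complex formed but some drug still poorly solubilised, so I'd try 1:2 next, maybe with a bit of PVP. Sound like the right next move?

I'll start with what the lipoic acid goes through in the jar. It melts at roughly 60 °C and carries a strained disulfide ring that opens under heat, light or mechanical stress. A nominal 20 °C says little about the temperature at each impact during twenty minutes at 30 Hz. Molecules that soften before finding a cyclodextrin cavity could open and join their neighbours, forming a poorly soluble polydisulfide. Amber vials and silica would protect the powder afterwards, but would not undo that.

Would the characterisation reveal this? I doubt it. Polymerisation could also remove the melting peak, give a halo and shift the carbonyl as acid dimers are disrupted. The neat drug and physical mixture have never been milled, so neither separates that outcome from inclusion.

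Next I picture an intact molecule reaching the buffer. Fifty milligrams in 900 mL is about 0.056 mg/mL, and with a pKa near 4.7, the drug is about 99% ionised at pH 6.8. Even uncomplexed material should dissolve completely, so limited solubility explains the plateau poorly. Filter losses are covered by your validation, and fresh standards make calibration drift unlikely. Coning also seems unlikely with such a soluble carrier at 75 rpm. A rapid rise to 60% better fits a powder in which only about 60% of the nominal dose remains as monomer. More cyclodextrin might help by diluting the drug during milling, but you would be crediting the wrong mechanism.

I would hold off on 1:2 and PVP. I am confident that solubility is not the limit, and think polymerisation is the likeliest risk. First, assay intact lipoic acid in the milled powder against the unmilled blend by HPLC, extracting without heat or reducing agent. Second, if recovery is near 60%, switch to short, chilled milling bursts at 1:1 and confirm that content recovers. Full recovery from the original powder would instead point to a loss or hold-up during dissolution.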